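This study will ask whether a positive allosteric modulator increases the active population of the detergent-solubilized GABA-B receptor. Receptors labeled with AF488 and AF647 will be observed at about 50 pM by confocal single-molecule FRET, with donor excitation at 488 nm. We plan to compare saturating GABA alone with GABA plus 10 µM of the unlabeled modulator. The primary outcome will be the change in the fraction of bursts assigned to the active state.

The modulator dose will be fixed from blanks before any histograms are compared. In detergent-solubilized mGlu2, adding the modulator BINA raises background at 488 nm, so AF488 measurements use 1 µM instead of 10 µM. That rests on informal laboratory experience, and whether our compound behaves similarly is unsettled. We will not assume it is dark, because weak emission at micromolar concentration can overwhelm a picomolar label.

1. We will record protein-free count rates at 488 nm for buffer, buffer with solvent, and buffer with 1 and 10 µM modulator. Any added fluorescence should scale roughly with dose.
2. A bright solvent will be replaced. If the compound is bright at both doses, we will try a new lot or a redder donor.
3. Active fractions will come from background-corrected, doubly labeled bursts, selected identically in both conditions.

The primary comparison will use 10 µM if that blank stays near the buffer rate. If only 1 µM is clean, we will confirm that it saturates the response and run the comparison at 1 µM.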